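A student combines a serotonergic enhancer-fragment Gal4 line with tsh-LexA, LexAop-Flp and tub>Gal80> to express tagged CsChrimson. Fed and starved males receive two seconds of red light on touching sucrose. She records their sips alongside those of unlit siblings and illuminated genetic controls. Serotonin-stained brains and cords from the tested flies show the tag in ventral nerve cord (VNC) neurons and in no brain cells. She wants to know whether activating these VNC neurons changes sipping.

**1. Start by comparing the lit flies with each control. How should she score the differences?**

She should summarize sip duration and inter-sip interval separately for each fly, keeping hunger states apart. For roughly normal data, she uses Cohen's d, the mean difference divided by the pooled standard deviation. Otherwise she uses Cliff's delta, P(test > control) − P(test < control).

**2. Can she assign an effect to the VNC?**

Yes. That reading fails when an intersection retains brain cells, as the standard Trh-Gal4/tsh flip-out can in the lateral subesophageal and posterior lateral protocerebral clusters. Her images show the effector itself, in the tested flies, and no brain cells carry it. She can go ahead with the usual interpretation.

**3. What should she write if sip duration differs from both controls?**

She should report that activating these serotonergic VNC neurons changed sip duration, giving the direction, hunger state, effect size and confidence interval. The mechanism stays open, since VNC serotonin also slows locomotion and could influence sipping indirectly.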